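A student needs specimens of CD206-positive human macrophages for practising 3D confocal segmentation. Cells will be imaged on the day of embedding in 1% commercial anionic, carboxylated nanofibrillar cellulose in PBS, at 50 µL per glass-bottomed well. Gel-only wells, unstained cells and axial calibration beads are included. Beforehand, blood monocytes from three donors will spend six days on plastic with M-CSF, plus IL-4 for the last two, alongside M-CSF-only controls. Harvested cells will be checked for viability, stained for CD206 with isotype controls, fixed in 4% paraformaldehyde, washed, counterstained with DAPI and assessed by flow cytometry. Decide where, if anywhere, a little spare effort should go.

These specimens only have to give a student recognisable cells, with usable signal, distributed in three dimensions. Six days of M-CSF with IL-4 for the last two should supply CD206-positive macrophages. The M-CSF-only cells may express plenty of CD206 too, but a small difference between conditions would do no harm to segmentation practice. Three donors provide ample variety, and flow cytometry will reveal weak staining before anyone uses the microscope.

I wonder briefly about the cellulose, since a charged matrix could alter macrophage phenotype, or interfere with antibody penetration and washing. The order of operations removes those concerns. The cells are differentiated on plastic, stained and fixed before they meet the gel, so they cannot respond to it and no antibody has to diffuse through it. Harvesting will leave them fairly round, which limits the range of shapes but suits a beginner.

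DAPI is cationic, and free dye could associate with carboxylated fibrils. Here, though, it is applied to the cells beforehand and binds DNA strongly, so I would expect any carryover to give modest background beside bright nuclei. Gel-only wells and unstained cells will show the intrinsic background from matrix and cells. Imaging on the same day also leaves little time for signal loss or drying.

The optical concerns are scattering by the fibrils and axial distortion from refractive index mismatch. A 1% gel is mostly water, and the calibration beads already address the axial scale. Depending on well width, 50 µL may be deeper than the objective can reach, but the student only needs stacks from the accessible region above the glass. Salt in PBS can change the gel's stiffness, yet it merely has to hold fixed cells still during a stack, and any drift would be obvious immediately and cheap to remedy.

None of this points to a hidden failure that extra preparation would prevent. I would run the protocol as written and let the student spend the spare time segmenting the images.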